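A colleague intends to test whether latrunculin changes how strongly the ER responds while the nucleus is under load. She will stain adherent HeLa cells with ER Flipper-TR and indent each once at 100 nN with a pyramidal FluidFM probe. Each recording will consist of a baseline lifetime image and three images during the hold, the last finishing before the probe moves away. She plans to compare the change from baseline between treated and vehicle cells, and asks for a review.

The plan is sound. Pyramidal probes do complicate one kind of Flipper-TR experiment: after deep nuclear indentation in HeLa, lifetime rises further just after the pyramid is withdrawn. Anyone reading those later images as recovery would get the direction wrong.

Her recordings, however, end with the probe still in place. Each cell is indented only once, so no baseline follows an earlier withdrawal from that cell either. Whatever causes the rise, it cannot enter her comparison. She can carry out the work in the ordinary way.

1. Use the same probe type, approach speed, force and image timing in treated and vehicle cells, so that both receive the same loading protocol.
2. Record the baseline before contact and then the three images under load, as proposed.
3. Fit each decay by two-exponential reconvolution, holding the short component fixed within each image. Use the long component as the readout.
4. Measure the ER apart from the nuclear envelope and the contact site. The probe does not load these regions equally, and pooling them would blur the ER response she is after.
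5. Subtract each cell's baseline from its values under load.
6. Compare those changes between latrunculin and vehicle at matching times in the hold. The three images from one cell are repeated measurements and should not be counted as three cells.

Her conclusion will describe the response to a pyramidal indenter, and she should state the shape in her methods. There is nothing to gain here from a sharpened cylinder. Its advantage concerns the period after withdrawal, and it would deform the nucleus more, puncture at lower force and raise ER lifetime less. A pilot comparing images on either side of retraction would likewise answer a question she isn't asking. She should keep the pyramid and run the experiment as written.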